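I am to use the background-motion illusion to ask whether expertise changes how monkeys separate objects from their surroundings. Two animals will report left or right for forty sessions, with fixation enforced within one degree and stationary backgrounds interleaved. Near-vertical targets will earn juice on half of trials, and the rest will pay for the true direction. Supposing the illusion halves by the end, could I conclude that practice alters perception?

Most people would ask whether the animals learn to follow the background with their eyes, but enforced fixation limits that. What bothers me is that the quantity I am measuring costs the subject something, and the subject has weeks to discover this. Where a bias loses reward, a learner can offset it in its answers while its experience stays the same.

A background that pushes perceived motion rightward will cause mostly false "right" reports. The coin toss on near-vertical targets leaves that imbalance intact on all the others, so demanding more evidence for "right" in that context earns more juice. Such learning can substantially shrink the measured illusion within twenty or thirty sessions. A halving would therefore not establish perceptual change, and I might be crediting expertise with something my reward rule taught.

I need the reward boundary to follow each animal's perception from the first biasing session, because compensation already learned would be fitted as perception. After unbiased training on stationary backgrounds, I will fit all contexts together, with one common decision bias and separate perceptual shifts, holding the stationary shift at zero. Priors will come from other monkeys at first and then from earlier sessions, wide enough to allow daily variation. Once every condition has appeared, I will update after each trial and pay for "right" when the target direction exceeds that context's estimated shift, excluding the decision bias.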